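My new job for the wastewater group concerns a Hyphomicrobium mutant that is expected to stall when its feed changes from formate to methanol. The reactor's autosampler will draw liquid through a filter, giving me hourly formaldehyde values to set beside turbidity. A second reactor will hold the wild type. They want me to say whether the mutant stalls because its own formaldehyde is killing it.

That filter means every formaldehyde value will describe the liquid outside the cells. A stalled Methylobacterium extorquens mutant can show severalfold excess there with normal internal levels and survival, though whether Hyphomicrobium does so is unknown. I'll draw unfiltered samples from both reactors early and halfway through the stall, compare lysed pellets with their supernatants, and follow viable counts until growth resumes. Excess inside with dying cells will let me tell the group that toxicity is supported. If the excess is only outside, I'll withhold that diagnosis and run a detailed time course.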